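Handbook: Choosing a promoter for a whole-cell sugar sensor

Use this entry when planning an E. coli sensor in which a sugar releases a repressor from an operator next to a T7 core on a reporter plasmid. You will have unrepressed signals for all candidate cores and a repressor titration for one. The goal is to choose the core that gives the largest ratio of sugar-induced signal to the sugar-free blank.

1. Calibrate polymerase T and repressor R by reporter swaps, so that constructs share a scale.
2. Fit amplitude α, background β and exponent m to a repressor-free polymerase titration. Find each core's activation constant K_A at subsaturating polymerase, where cores differ. Drive is x = T/K_A.
3. Read every construct without polymerase, because assembly can create host-driven activity. Add any to β, and discard operators that are active alone.
4. Titrate repressor without sugar, confirming that its expression still climbs along the plateau. Inducer saturation could otherwise pass for a floor.
5. Fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with separate K_R, n and δ for each repressor and operator arrangement. This step matters most. Fully repressed T7 promoters leak more as drive increases, so omitting δx understates the blank and flatters strong cores. If output reaches the polymerase-free reading, omit δ for that drive only.
6. Test the predicted blank on a very different core, using a log scale, to check that δ transfers. If it matches, choose using predicted blanks. Otherwise, measure every candidate's blank.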